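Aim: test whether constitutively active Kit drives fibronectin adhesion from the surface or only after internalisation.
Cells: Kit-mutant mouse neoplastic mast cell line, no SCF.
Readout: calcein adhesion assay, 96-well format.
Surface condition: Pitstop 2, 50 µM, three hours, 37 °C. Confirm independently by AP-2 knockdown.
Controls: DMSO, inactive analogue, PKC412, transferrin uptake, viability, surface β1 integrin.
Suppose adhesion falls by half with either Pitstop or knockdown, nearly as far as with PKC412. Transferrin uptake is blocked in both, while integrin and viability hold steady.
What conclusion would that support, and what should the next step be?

Agreement between Pitstop and AP-2 knockdown counts for something. Pitstop 2 at that dose and duration can have substantial off-target effects, but knockdown is unlikely to share them. Steady viability argues against dying cells, and steady surface β1 against simple loss of the fibronectin receptor.

What the two treatments do share is a block on clathrin-mediated uptake of many cargoes. Suppose Kit signals perfectly well from the surface, while firm adhesion needs endocytosis to redistribute integrins or support spreading. Both treatments would reduce adhesion, transferrin uptake would stop, and total surface β1 could remain unchanged, since it reports neither activation nor turnover. PKC412 would reduce adhesion too, and a similar-sized fall need not mean the same step was interrupted. Your whole result could therefore arise without any signal from internalised Kit.

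Had adhesion stayed high, you would have had a related difficulty. Kit might be signalling from the surface, but it might also be entering by another route or signalling from an existing internal pool, including the Golgi. Transferrin cannot tell you that Kit itself has been trapped outside.

So the outcome would support a requirement for clathrin- and AP-2-dependent traffic in adhesion, while leaving Kit's signalling site open. A third general endocytosis inhibitor would inherit the same ambiguity. What you need to know is whether the blocked cells can still adhere when the instruction comes from somewhere else.

I would next repeat the assay with and without a brief PMA stimulus, which activates integrins from inside the cell without needing Kit, and measure surface Kit by flow cytometry in parallel. Leave PKC412 out of the PMA wells, because it also inhibits PKC. If Kit accumulates at the surface and PMA restores adhesion to the level of PMA-treated controls, the adhesion machinery is usable and signalling after internalisation becomes the favoured reading, though still an indirect one. If adhesion stays impaired, or Kit does not accumulate, report only the dependence on endocytosis and make no claim about where Kit acts.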